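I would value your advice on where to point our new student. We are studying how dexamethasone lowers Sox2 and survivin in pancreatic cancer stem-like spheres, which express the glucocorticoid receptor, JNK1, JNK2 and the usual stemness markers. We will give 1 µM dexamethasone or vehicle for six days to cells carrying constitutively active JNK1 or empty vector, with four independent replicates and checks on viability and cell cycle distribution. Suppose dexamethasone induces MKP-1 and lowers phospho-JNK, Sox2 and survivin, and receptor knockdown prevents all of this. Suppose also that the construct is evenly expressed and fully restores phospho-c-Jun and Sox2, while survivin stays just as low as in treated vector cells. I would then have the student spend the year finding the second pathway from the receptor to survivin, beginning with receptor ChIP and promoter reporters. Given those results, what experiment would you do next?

The knockdown would tie these effects to the receptor, and the rescue would make a good case that Sox2 falls because JNK signalling falls. Survivin's failure to recover is not easily blamed on a weak or patchy construct, since expression is even and two other readouts return fully. Survivin does drop when cells arrest or die, but your cell cycle and viability checks will reveal that, and I will take them as unremarkable.

The student's year depends on a further step, from survivin being unresponsive to active JNK1 to its being independent of JNK. Has the construct put back everything that dexamethasone took away? Your cells also express JNK2, and MKP-1 can dephosphorylate both kinases. You would have suppressed two and restored one. Phospho-c-Jun cannot settle the matter, because JNK1 alone can restore that shared substrate while anything that needs JNK2 stays switched off. The two overlap considerably, but they are not interchangeable in every setting, and nothing here shows that they are for survivin.

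If survivin depends on JNK2, a single route from the receptor through MKP-1 would give every result you describe. The student would then be searching for a second pathway that need not exist. Nor would the first experiments expose the mistake. A survivin promoter reporter could fall under either explanation, and the receptor binds enough sites that a nearby ChIP peak could encourage months of work without being responsible. A separate pathway remains quite plausible, and I would not bet heavily either way, but a few weeks could distinguish the possibilities.

I would next repeat the rescue with constitutively active JNK2, alone and together with active JNK1, alongside your existing groups. Confirm that the JNK2 construct remains active under dexamethasone, so that a negative result means something. If survivin returns, point the student at how JNK2 maintains it. If it stays low with both kinases working, the search outside JNK has a sound basis, and I would start the ChIP and reporters then.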